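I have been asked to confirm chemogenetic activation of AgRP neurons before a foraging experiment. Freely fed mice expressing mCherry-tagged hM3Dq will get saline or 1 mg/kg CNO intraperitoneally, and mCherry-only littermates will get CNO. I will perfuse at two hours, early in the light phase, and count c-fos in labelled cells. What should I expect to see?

CNO can be converted to clozapine and act elsewhere, but the littermates will reveal any effect of that on my counts.

I notice that I am inferring activity from a later consequence, which can fail to appear. In plant roots, a lipid can rise sharply without attracting the fluorescent sensor meant to report it. For such a miss, the activity has to stop short of what the marker requires. That happens with Gs-DREADDs in AgRP neurons, which can phosphorylate CREB without detectable c-fos and so need validating on phosphorylated CREB.

My receptor, however, couples to Gq, which depolarises these cells and does induce c-fos. The gap between activation and marker is absent. I expect a clear rise over both control groups, and will go ahead with c-fos, comparing the percentage of labelled cells positive in each mouse.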